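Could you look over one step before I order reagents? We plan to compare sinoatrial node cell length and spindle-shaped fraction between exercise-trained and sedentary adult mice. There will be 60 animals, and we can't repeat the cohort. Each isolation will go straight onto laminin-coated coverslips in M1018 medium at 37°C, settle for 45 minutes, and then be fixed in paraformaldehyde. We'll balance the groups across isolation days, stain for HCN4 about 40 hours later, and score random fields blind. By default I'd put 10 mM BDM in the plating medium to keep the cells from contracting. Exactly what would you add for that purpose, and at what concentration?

The additive has to prevent contraction and hypercontracture long enough for the cells to attach and be fixed, without itself changing their shape. Choosing 10 mM BDM assumes that it suppresses force adequately, that its side effects have little time to alter morphology, and that it does not distort one group more than the other.

BDM at this concentration is routinely used to protect freshly isolated adult mouse cardiomyocytes in calcium-containing medium. It is a weak myosin inhibitor, but it acts quickly, and fixed-cell measurements do not require complete electrical or mechanical silence.

The strongest objection is its poor specificity. BDM affects ion currents and protein phosphorylation, and nodal cells maintained in it for days could remodel or round up, although results on this differ between labs. If training altered susceptibility to that process, a culture artifact could appear as a difference in length or spindle-shaped fraction. That would favor a more selective inhibitor such as blebbistatin for prolonged culture. Here, however, the living cells spend only 45 minutes in the medium. The 40 hours before staining come after fixation, when they can no longer remodel, so that mechanism has little opportunity to operate.

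Acute relaxation may lengthen the cells slightly, but relaxed length is the appropriate quantity to compare, and both groups receive the same treatment. Variation in digestion is addressed by balancing isolation days, while HCN4 staining and blind scoring of random fields address cell identity and selection. Blebbistatin would bring light sensitivity, limited solubility and fluorescence without a clear benefit over so short an incubation. The irreplaceable cohort does not make that exchange more useful.

The risk that BDM materially biases this comparison is low. Add 10 mM BDM (2,3-butanedione monoxime, about 1.01 mg/mL) to the M1018 plating medium for the 45 minutes at 37°C, then fix as planned.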